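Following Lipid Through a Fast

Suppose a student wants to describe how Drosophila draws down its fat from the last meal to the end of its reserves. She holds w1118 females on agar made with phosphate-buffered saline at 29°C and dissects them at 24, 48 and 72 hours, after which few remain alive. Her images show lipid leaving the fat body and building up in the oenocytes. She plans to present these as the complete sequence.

Saline agar can kill flies prematurely, hiding a later reversal: oenocyte droplets decline, and small fat body droplets appear after about day five. Survival on it also understates how long reserves last.

She should instead prepare 2% agar with the holidic (chemically defined) diet's salts, trace metals and acetate buffer at standard strength, omitting every other nutrient. This extends survival to ten days or so at best. She should transfer flies every second day and dissect through at least day seven. Because supporting evidence is thin, a pilot comparing both media should set her schedule.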